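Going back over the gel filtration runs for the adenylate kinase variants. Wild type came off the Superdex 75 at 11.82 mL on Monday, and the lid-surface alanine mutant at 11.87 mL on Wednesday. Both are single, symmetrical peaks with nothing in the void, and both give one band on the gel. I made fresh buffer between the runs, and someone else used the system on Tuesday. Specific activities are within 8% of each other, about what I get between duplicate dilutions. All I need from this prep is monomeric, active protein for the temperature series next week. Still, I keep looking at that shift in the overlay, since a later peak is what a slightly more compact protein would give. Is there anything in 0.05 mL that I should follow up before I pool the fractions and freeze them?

No, there is nothing in that shift to follow up. Go ahead and pool and freeze them.

Assuming this is the usual 24 mL column, 0.05 mL is about 0.2% of the bed volume and well within ordinary variation between days. Fresh buffer, a slightly different load volume or someone reconnecting the tubing could each account for it. A more compact protein would elute later, but these runs can't resolve a difference that small. Single symmetrical peaks, an empty void, clean gels and activities that agree within your dilution error are just what you wanted from this prep.

Pool the central fractions of each peak using the same cutoff for both, then mix and measure the concentration. If you need to concentrate them, around 1 to 5 mg/mL is comfortable for storage. Check the extinction coefficient first, because some adenylate kinases, including the E. coli enzyme, have no tryptophan and absorb weakly at 280 nm.

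Snap freeze single-use aliquots of 20 to 50 µL in liquid nitrogen and keep them at minus 80, with about 10% glycerol if that is your usual practice. Make enough for a fresh tube each assay day, plus spares. Thaw one of each before the series and compare its activity with your current value, so that you start with a baseline for the frozen material.

For next week, the thing worth your attention is the buffer pH, particularly with Tris, which drops by nearly 0.03 units per degree of warming. Set it at each assay temperature, and run wild type and mutant side by side. If you use a coupled assay, double the coupling enzymes at the hottest and coldest points to confirm that the rate stays the same.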